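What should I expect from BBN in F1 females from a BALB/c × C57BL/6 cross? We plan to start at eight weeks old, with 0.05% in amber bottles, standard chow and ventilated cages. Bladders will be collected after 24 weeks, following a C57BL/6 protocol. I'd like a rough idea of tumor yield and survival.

Best answer: You're changing the host while keeping the old host's harvest date and target organ. Genetic background can affect where a disease starts as well as how fast, so an inherited protocol may miss it altogether. If your hybrids take after their BALB/c parent, you could see few tumors and many apparently unexplained deaths.

In pure BALB/c females on your regimen, close to nine in ten evaluable mice have renal pelvic or ureteral carcinoma by weeks 17–20, and no more than about a fifth have bladder cancer. Invasive upper tract tumors are the likeliest cause of their frequent early wasting and death. The reason for the strain difference is unknown, so I can't predict the F1.

Run a pilot to about 17 weeks on your intended chow, as diet can shift the site. Watch weight, hunching and hematuria from month one, and section both renal pelves, both complete ureters and the bladder, including those of early casualties.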